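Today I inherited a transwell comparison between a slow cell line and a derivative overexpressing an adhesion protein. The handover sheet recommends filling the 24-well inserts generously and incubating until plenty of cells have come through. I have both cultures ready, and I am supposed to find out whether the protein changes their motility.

Cells that grip each other on top of a membrane can go uncounted however well they crawl. Heavy loading and long waits encourage that grip, so I could get the effect backward. Although this line is slow, I will seed about 2 × 10⁴ per insert and fix as soon as I can count migrants, while both lines are largely unclustered. I cannot assume reversal happens here, since the evidence is narrow. Parallel inserts at 2 × 10⁵, stopped together with the others, will check it. If the derivative-to-control ratio shifts, I will record both and judge individual motility from the sparse inserts.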